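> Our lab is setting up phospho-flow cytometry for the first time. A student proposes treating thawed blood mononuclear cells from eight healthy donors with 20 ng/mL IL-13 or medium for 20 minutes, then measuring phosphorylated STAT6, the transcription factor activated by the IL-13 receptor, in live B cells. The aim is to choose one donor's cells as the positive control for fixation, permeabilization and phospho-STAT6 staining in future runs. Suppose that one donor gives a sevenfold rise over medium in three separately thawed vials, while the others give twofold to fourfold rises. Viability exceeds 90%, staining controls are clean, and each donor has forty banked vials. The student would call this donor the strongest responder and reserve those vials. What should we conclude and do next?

The purpose of these cells is to show, in each future run, that fixation, permeabilization and phospho-STAT6 staining have worked. Any objection has to be judged against that use.

One possibility is that the stimulus and cell type are mismatched. IL-13 needs a receptor chain that many lymphocytes lack, and IL-4 is the more usual stimulus. Human B cells are known to carry that chain, however, and all eight donors respond. Twenty minutes also leaves little time for an indirect signal from neighbouring cells. There is no reason to change cytokine.

Another is that choosing the best of eight has selected a lucky measurement. A sevenfold rise in three separate thaws, against a next best of fourfold, makes that unlikely. High viability and clean staining controls also argue against dying cells or nonspecific binding as the source.

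The ranking could reflect something other than stronger signalling in each cell. This donor might have a lower resting signal, a larger share of responsive naive B cells, or an unusual immune state on the day of the draw. These would matter for a claim about the person's biology, since repeated vials are not independent blood donations. The future control, though, is this same frozen bank, in which any such features are preserved. Whatever its cause, a reproducible separation between stimulated and unstimulated cells is what the control must supply.

A very strong control might also stay positive when the procedure has partly failed. Here the readout is a measured fold rise, so a drop from the established sevenfold would be visible, and the wider window gives more room to see it than a twofold response would. Supply is adequate as well, because a bank of forty vials covers dozens of runs even after the test thaws.

It is safe to conclude that this donor's banked cells give the strongest fold response of the eight under the tested conditions. The student should reserve those vials and begin using them as the positive control, with the same IL-13 and medium treatments.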